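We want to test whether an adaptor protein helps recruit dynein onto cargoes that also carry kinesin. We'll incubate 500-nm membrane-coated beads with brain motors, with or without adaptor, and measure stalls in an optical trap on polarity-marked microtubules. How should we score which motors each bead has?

You'll be judging a whole object through one small contact. Repeats confined to one state tend to agree, however much lies outside it. Simulations of ring-shaped peptides likewise keep returning one wrong shape when no run can cross the barrier to the right one.

Your bead is probably confined too, with engaged motors and the coverslip limiting its rotation. Even with a membrane, recruited dynein could stay out of play, making a useful adaptor look ineffective.

Score across placements, counting each once however many stalls it yields. After several stalls, lift the bead clear, let it tumble with the trap off, and retest on the same microtubule. Clear stalls each way mean "both". Allow fourteen active placements in both groups if the rarer direction appears about a fifth of the time.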